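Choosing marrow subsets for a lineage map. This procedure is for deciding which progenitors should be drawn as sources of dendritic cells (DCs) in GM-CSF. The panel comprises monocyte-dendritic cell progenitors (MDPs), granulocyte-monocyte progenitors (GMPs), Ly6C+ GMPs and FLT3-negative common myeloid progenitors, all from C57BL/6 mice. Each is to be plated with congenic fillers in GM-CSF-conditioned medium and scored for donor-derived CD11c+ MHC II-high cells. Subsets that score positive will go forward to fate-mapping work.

1. Plate early and late wells for every subset, because the starting progenitor determines when DCs appear.
2. Score MDPs at about day 7, since their DCs peak in the first week.
3. Reject nothing yet. GMP-derived DCs peak after week two, and Ly6C+ GMPs and FLT3-negative common myeloid progenitors are similarly slow, so all three can look falsely unproductive.
4. Maintain the remaining wells by replacing half their GM-CSF medium every three to four days.
5. Score the slow subsets on day 21, a workable choice though not a demonstrated optimum, and then draw the map.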